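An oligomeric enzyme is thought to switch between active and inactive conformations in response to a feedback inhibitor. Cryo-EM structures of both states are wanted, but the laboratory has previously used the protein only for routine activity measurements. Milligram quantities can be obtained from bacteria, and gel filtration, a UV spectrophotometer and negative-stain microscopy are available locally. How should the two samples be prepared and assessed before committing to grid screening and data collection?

Prepare both samples from one freshly gel-filtered batch, adding saturating inhibitor to one half, and show that each is intact and in the intended functional state. The unliganded enzyme may be a mixture of conformations, so the active sample may need an activator, one substrate or a nonreactive analogue.

Start with affinity purification, adding ion exchange if needed to reach about 95% purity. Gel filter in something like 20 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP, plus any required cofactors. Avoid glycerol, which reduces contrast. An A260/A280 well above 0.6 suggests nucleic acid or a copurified nucleotide, while absorbance at 320 to 340 nm suggests aggregation unless a cofactor explains it.

The inhibitor or a bacterial mimic can survive gel filtration and leave both samples in the inactive conformation, even when maximal activity looks normal. Look for a lag in progress curves, then boil a concentrated aliquot, centrifuge and scan the supernatant for nucleotide near 260 nm. Remove any such ligand before splitting the batch. For human UDP-glucose dehydrogenase, which retains UDP-4-keto-xylose, wash on the affinity column with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2. Other enzymes may need a different wash, so recheck occupancy and activity.

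Next, measure activity and an inhibition curve in the gel filtration buffer, with the ligands intended for the grids, since substrate can oppose feedback inhibition. Use inhibitor at 10 to 20 times its half-maximal concentration and in clear excess over binding sites. Check the pH of its stock, and confirm that dilution restores activity, which distinguishes regulation from damage.

Run each state on gel filtration with its ligands in the running buffer, looking for a single symmetrical peak. A shift may indicate altered assembly, but identical profiles are compatible with a conformational switch. Then examine each by negative stain at 0.01 to 0.05 mg/mL, keeping ligands in the diluent. Look for uniform particles and, if possible, calculate 2D classes from a few thousand. Subtle changes will be invisible at this resolution.

Proceed when both samples are homogeneous, behave as expected in assays and tolerate concentration to roughly 1 to 5 mg/mL and several hours on ice. If either aggregates, vary salt and pH first. If it dissociates, try higher protein concentration or stabilizing ligands, reserving mild crosslinking as a last resort because it can bias the conformation. Take spare protein and matched buffers to screening for dilution series.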